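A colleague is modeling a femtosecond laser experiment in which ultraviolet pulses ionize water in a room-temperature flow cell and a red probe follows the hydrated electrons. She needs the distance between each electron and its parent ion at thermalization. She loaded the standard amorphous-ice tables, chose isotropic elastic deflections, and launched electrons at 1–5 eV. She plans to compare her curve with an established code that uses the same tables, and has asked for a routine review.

Isotropic deflection is the correct reading of those elastic values, but they scatter too weakly for a liquid. Her electrons will settle too far from their ions, whether a laser or radiation frees them. A second ice-based code would share the error, and a scale factor fitted at one energy would fail at others.

The essential revision is to adopt liquid-microjet and ab initio elastic mean free paths together with their differential cross sections. She should set σ_el = 1/(nλ_el), with n = 33.4 nm⁻³, sample θ with weight (dσ/dΩ)sin θ, and choose the azimuth uniformly. If angular tables are unavailable, the liquid momentum-transfer cross section with isotropic deflection is the next best choice. Ice vibrational losses can remain.

She should then test energies below 2.5 eV against photoinjection distances and add runs at 8–14 eV, where radiolysis implies a root-mean-square separation near 7–8 nm. Her slow electrons also make it important to vary the low-energy extrapolations. Experience with liquid inputs is mixed across laboratories, so she should put both versions through these tests.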